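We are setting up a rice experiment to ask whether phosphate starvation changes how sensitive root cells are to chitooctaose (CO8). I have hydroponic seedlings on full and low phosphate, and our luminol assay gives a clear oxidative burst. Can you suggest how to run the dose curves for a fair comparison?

Nutrition could alter chitinase secretion, which ordinary curves would confuse with altered perception. For scale, Medicago roots can degrade roughly half their CO8 dose within 10 minutes.

Give roots from both regimes a half-hour incubation in 1 mM acetazolamide, then keep that concentration present when CO8 goes in, so newly secreted enzyme is inhibited too. Compare half-maximal doses against those from vehicle-treated roots. This treatment preserves CO8 longer and enhances the Medicago burst, but confirm protection in rice by following CO8 in the well liquid with mass spectrometry.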